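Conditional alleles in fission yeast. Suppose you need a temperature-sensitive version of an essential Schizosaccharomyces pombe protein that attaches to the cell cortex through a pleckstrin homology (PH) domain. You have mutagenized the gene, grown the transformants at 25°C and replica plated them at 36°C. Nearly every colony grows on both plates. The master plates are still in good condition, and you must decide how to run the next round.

The protein binds membrane lipids, and heat can change the lipids as well as the protein. A mutant may therefore fail when warm and recover when hotter. In budding yeast lacking BOI2, some full-length boi1 mutants fail at 35°C but grow at 37°C, possibly because extra PI(4,5)P2 supports their weakened PH domain. A single hot plate misses such alleles, and a hotter one may miss them too.

Replicate the masters again at 25°C, 32°C, 34°C and 36°C, measuring each shelf with a thermometer. Keep every colony that grows at 25°C and fails on any warmer plate, even if it looks healthy at 36°C. Spot serial dilutions beside the parent across the whole range, and choose each allele's restrictive temperature where it fails and the parent grows well. Confirm that the wild-type gene rescues it, and repeat the profile whenever you change the construct.

This recovery is documented for one gene in one budding yeast background. In fission yeast, the intermediate plates are cheap insurance, and your dilution series will show whether they matter.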